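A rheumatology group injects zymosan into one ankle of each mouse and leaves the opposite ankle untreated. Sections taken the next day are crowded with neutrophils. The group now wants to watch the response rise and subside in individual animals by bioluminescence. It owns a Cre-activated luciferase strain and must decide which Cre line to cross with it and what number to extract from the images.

The usual approach pairs the most specific driver with fold change from baseline, but it assumes that only infiltrating cells glow. Every recombined lineage can contribute, including any in overlying skin.

Let S be infiltrate light, B local background, R light from a reference patch of fur, and g the session's overall brightness. Approximately:

Injected ankle = g(S + B)

Opposite ankle = gB

Fur = gR

Fold change retains the drift in g. Subtracting sides removes B, and dividing by fur removes g:

D = (injected − opposite) / fur = S/R.

However, fluctuations in B survive subtraction and can swamp S. The decisive choice is therefore a driver with good contrast in the living animal. In neutrophilic uveitis, that favors broadly myeloid LysM-Cre, since S100A8-Cre can miss heavy infiltration, possibly through skin background.

That ranking has limited support and may differ in joints. Pilot LysM-Cre, requiring D to exceed baseline and sham values and to track flow cytometry, which also gives the neutrophil fraction. If the ankles look alike, image dissected joint tissue to test for masking.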